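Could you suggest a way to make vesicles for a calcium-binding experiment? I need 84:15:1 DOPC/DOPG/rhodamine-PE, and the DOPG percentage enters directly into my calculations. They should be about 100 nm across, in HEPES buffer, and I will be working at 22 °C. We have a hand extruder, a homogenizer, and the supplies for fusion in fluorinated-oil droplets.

People usually ask first whether the lipids need heating, but DOPC and DOPG are already fluid at 22 °C.

More relevant is that your calculation treats the proportions you pipette as the proportions you get. That fails when a preparation removes ingredients selectively. Droplet fusion and release do so, keeping DOPG about three times as well as your other two lipids, which probably enter the oil. Anyone using that route to reach 500 nm has to calibrate the starting mix and verify the result.

At 100 nm, though, you need only hydration and extrusion, and these cause no detectable change in this mixture's composition. Combine the lipids at 84:15:1, dry them thoroughly, hydrate in your buffer, and pass the suspension about 21 times through a 100 nm membrane. Use 15% DOPG in your calculations, with no correction.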